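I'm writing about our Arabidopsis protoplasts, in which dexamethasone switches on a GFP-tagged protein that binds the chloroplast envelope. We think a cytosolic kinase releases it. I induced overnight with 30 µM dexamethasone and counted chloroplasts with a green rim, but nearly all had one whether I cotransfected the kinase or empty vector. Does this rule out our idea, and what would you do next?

Reduce the dexamethasone until rims are only just reliably detectable, then quantify their fluorescence. Full induction may make far more protein than your kinase can process, and a rim remains a rim after losing half its GFP. Your idea is still open.

Begin with vector controls, using solvent alone and threefold dilutions from 30 µM down until the signal vanishes. Measure total protein and envelope signal. Keep the lowest dependable concentration, one or two more on the ascending curve, and 30 µM. At each, compare kinase, an inactive mutant and vector, making sure that the GFP fusion accumulates similarly.

Choose 20–40 chloroplasts per condition by chlorophyll fluorescence, without viewing GFP. Measure rim intensity above local background using identical, unsaturated settings. For each preparation and concentration, compute 1 − (mean kinase intensity / mean control intensity), then obtain confidence intervals across preparations.

Look for a loss that needs kinase activity and wanes as induction increases. This reasoning rests on sparse evidence from animal cells, so check phosphorylation directly too. Equal intensities over the whole responsive range would count strongly against your idea.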